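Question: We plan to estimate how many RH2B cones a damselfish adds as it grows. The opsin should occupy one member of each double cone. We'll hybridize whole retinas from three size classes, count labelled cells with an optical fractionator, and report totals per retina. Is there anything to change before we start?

Best answer: Shrinkage is the standard objection, but it doesn't alter a fractionator estimate of total number.

What catches my eye is that you take a census of an outer layer after treating it aggressively. Such treatments seldom confine themselves to their target. When heart cells are harvested with protease in serum-free culture, later yields can collapse, probably because the dish's coating is digested too, and the tissue gets blamed for running out of cells.

You could likewise blame the fish for a shortage made at the bench. Hybridization apparently removes photoreceptors, so your totals may run low. If losses differ with retinal size, the growth curve will bend as well.

Keep one retina from each fish fixed and unhybridized, and get your numbers there. Count double-cone pairs by their shape at roughly 200 systematic random sites. Use the other eye's hybridization only to confirm, in every size class, that intact pairs have one RH2B member. Wherever that holds throughout the retina, report the total number of pairs as the number of RH2B cones.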